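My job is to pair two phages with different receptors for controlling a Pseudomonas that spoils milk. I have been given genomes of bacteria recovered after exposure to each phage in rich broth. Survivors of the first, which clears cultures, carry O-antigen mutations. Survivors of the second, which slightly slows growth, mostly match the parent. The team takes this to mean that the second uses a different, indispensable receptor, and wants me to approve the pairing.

Parent-like genomes arise when sensitive cells survive selection, perhaps because the broth leaves little receptor exposed. I cannot infer a different receptor from them.

I will grow the parent with and without the second phage in rich and minimal media, divide infected by control curve areas, and choose a low ratio with visible clearing. I will preculture, reselect, purify and validate in that medium, then test cross-resistance before approving anything. Evidence for switching media is narrow and mixed, so I must check clearing myself, and later killing in milk.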